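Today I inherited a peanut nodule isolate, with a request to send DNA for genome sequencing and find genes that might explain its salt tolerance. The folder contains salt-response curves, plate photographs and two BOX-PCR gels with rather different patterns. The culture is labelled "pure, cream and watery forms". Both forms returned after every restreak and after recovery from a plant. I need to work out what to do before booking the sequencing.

I can only connect genes to tolerance if the DNA and the curves belong to the same organism. That label assumes each colony began as one cell. Two bacteria stuck together would also keep giving both forms, and could occupy one nodule even if one were unable to nodulate. The tolerance might belong to a companion, so extraction has to wait.

1. I'll fingerprint at least three independent cultures together. Substantial differences would point to a mixture, though one wandering band would mean little.

2. The step everything depends on is physical separation. I'll suspend one colony in buffer with sodium deoxycholate and vortex it flat out for five minutes. I have no validated concentration, nor proof that detergent beats shaking alone, so I'll include several dilute levels and a tube without it. Both forms must survive, or I could kill one and believe I had separated them.

3. I'll plate dilutions and keep them for a week at minimum, since bradyrhizobia need five days or more. Then I'll pick several colonies of each appearance.

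4. I'll subculture every pick, looking for a single morphology and a fingerprint that repeats.

5. Each line will go onto its own peanut plants, with uninoculated plants as controls. Nodules should give back only what I applied. I'll save lines that form none.

6. I'll sequence 16S and housekeeping genes and compare fingerprints, because a shared species name could hide two strains. Any surprising nodulator will be checked for nodC and nifH.

If the lines are stable and distinct, I'll repeat the salt curves and order a genome for each. If they match genetically and well-dispersed cells still yield both forms, dimorphism becomes a reasonable reading. Meanwhile, I'm changing the label to say that there are two colony types and purity is unresolved.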